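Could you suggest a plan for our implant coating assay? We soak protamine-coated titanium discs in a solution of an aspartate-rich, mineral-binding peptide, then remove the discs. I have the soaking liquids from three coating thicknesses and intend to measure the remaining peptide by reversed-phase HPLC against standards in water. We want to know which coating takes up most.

Add 75 µg/mL protamine to standards and separated soaking liquids alike, using 10 µL of 1.5 mg/mL stock per 190 µL. Without protamine, acidic peptide can remain in the instrument and emerge one injection later, even with a stronger gradient. Your standards could then lose more than samples containing shed protamine, understating uptake.

This dose has support from only one peptide and system, so follow your highest spiked standard with a protamine-only blank, and increase the spike if appreciable peptide appears. Use it only if solutions stay clear and the peaks separate.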